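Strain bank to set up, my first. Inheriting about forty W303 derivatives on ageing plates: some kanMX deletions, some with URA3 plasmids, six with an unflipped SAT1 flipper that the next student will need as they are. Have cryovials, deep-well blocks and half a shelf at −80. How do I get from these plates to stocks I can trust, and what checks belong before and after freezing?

I'd restreak everything now, verify single colonies, and freeze from those same cultures. Old plates are your biggest risk, so also scrape some of each into 15% glycerol and freeze it today as unverified insurance.

Streak for two to three days at 30°C, cooler for anything temperature sensitive. If nothing comes up, try a generous scrape in liquid medium. Then grow two colonies per strain, using 3 to 5 mL for liquid cultures:

- Streak kanMX deletions on YPD with 200 µg/mL G418, then grow in plain YPD.
- Keep URA3 plasmid strains in medium lacking uracil throughout, since plasmids are readily lost.
- Streak flipper strains on YPD with 10 or 75 µg/mL nourseothricin, choosing a dose that stops unmarked W303, then grow 2 × 2 cm patches on the same agar for one to two days. With the usual MAL2-driven FLP, they can grow poorly in selective broth, and the leaky promoter risks cassette loss without drug. Avoid maltose, which induces excision.

Before freezing, check these:

- Confirm deletions by junction PCR and absence of the ORF, since G418 cannot tell them apart.
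- Confirm both cassette junctions in the flipper strains, and use flanking primers to look for the shorter excision product. Confirm the inserts in the plasmids.
- Score auxotrophies and mating type, and patch on YP glycerol to exclude petites. Pink colonies are normal for ade2-1 W303, so don't favour white ones.

Mix 700 µL of fresh culture with 300 µL of sterile 50% glycerol, or scrape flipper patches into 15% glycerol, and put the vials straight at −80°C. Make a working vial and a master, ideally kept in different freezers. Each set fits in one box. Use the blocks for screening only, as frozen wells are easily cross-contaminated.

A week later, streak a scrape from each vial without thawing it, and recheck growth, purity and markers. For the six flipper strains, patch about twenty colonies from YPD onto nourseothricin. Nearly all should grow, and if not, refreeze from a resistant patch. Keep the old plates until everything passes.

Number both cap and side, and record genotype, source, position and results. Mark those six "unflipped, revive on nourseothricin agar, no maltose" for the next student, with the dose.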